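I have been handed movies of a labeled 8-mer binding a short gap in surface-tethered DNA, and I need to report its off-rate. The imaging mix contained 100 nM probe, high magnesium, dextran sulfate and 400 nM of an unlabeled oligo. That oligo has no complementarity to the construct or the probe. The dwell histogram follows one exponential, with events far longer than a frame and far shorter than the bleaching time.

Could the extra oligo be cutting visits short? That concern arises when a free strand is complementary to the gap, where a few hundred nanomolar can reduce dwell time without any toehold. Reports of that effect are mixed, so anyone using such a strand should check by titration. Mine cannot pair with either the gap or the probe, which leaves it no way to compete. I will do the ordinary analysis: fit the exponential, allow for the shortest detectable event, and report the off-rate as 1/τ with its uncertainty.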